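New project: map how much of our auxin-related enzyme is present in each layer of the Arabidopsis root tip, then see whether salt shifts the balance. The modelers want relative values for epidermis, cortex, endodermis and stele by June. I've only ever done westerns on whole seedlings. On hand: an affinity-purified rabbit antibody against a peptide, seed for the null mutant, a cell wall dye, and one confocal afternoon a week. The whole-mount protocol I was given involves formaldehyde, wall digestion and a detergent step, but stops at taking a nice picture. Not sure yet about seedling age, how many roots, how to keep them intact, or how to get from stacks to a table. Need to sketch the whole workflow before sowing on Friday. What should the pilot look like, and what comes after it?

Use the pilot to establish that the antibody is specific in roots and reaches every layer, since poor penetration into the stele would look just like a gradient. On Friday, sow wild type and null on half-strength MS with 1% agar, stratify for two days and grow vertically for five.

Take about ten roots per genotype at each of three primary dilutions, say 1:100, 1:300 and 1:1000, plus a no-primary control. Fix in 4% formaldehyde for an hour with brief vacuum, and move seedlings in mesh baskets to protect the tips. Borrow an antibody against a ubiquitous protein, such as tubulin, to check access, and adjust digestion if the center is dim. Check that your wall dye still outlines digested cells, and mount with spacers. Move on when the null is near background and the control stains throughout. If that fails after two or three rounds, you'll need a native-promoter fluorescent fusion that rescues the null, so look for an existing line now.

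Collect stacks with a 40x immersion objective at roughly 1 micron steps, with fixed settings and no saturation. Measure near the median longitudinal plane, where all four layers lie at similar depth, in a set zone such as 50 to 150 microns above the quiescent center. Outline layers in Fiji using the wall channel, moving to PlantSeg if you need individual cells. Subtract each layer's null background, then divide its mean intensity by the four-layer average for that root. Export one row per root and layer, keeping raw values too, and ask the modelers whether they want concentration or total amount, which also needs volumes.

Check that layer profile against the fusion's fluorescence or an antibody to another region of the enzyme. Your peptide may be equally accessible everywhere, but binding partners or fixation could hide it more in one layer, and the null and tubulin controls would miss that. Trust differences between layers that both methods show and that clearly exceed their disagreement. Otherwise, tell the modelers the values are relative staining with this antibody and may not reflect enzyme amounts.

For salt, transfer seedlings to 100 mM NaCl or control plates for 24 hours as a starting point. Aim for 10 to 15 roots per condition in each of three independent sowings, processing treatments together with nulls. Salt shortens the meristem, so check that your zone still covers comparable cells. Allow a month for the pilot and six confocal afternoons for the experiment.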